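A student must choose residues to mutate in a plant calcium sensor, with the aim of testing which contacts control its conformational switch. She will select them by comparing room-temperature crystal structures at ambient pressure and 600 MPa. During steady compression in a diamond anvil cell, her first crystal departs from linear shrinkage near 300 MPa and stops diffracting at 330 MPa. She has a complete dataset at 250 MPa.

**Can she choose residues from the 250 MPa structure?**

She should not, because it precedes the apparent transition and probably misses the switching contacts.

**How should she try to reach 600 MPa?**

She should hold a fresh crystal near 220 MPa, two-thirds of the failure pressure, for 12–16 hours, then compress further. The approach is not widely tested, so she must check that diffraction survives.

**Why not wait at 600 MPa instead?**

Crossing without the earlier pause probably mixes conformers and destroys lattice order, which later waiting cannot be trusted to restore.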